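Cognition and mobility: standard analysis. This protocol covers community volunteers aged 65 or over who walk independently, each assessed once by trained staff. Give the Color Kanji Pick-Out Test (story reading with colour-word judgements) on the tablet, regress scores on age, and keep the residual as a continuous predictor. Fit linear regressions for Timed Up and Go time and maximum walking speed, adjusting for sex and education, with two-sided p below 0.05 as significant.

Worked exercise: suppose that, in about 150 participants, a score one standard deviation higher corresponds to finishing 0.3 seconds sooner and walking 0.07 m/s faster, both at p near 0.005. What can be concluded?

Your p values put both estimates about 2.85 standard errors from zero, implying errors of roughly 0.105 seconds and 0.025 m/s. Timed Up and Go is often right-skewed, and unequal variance could make those errors too small. However, they would need to grow by about 45% to lose significance. With 150 independent walkers, ordinary skew or unequal variance is unlikely to do that to both outcomes, and a residual plot would expose any extreme, influential participant.

Age has been removed from the cognitive score but not from mobility. Because the residual is uncorrelated with age, this mainly leaves extra noise in the outcomes and is unlikely to manufacture an association.

You can conclude that better cognitive performance for one's age is associated with modestly better mobility, after adjustment for sex and education. Each standard deviation corresponds to finishing 0.3 seconds sooner (rough 95% interval 0.1 to 0.5) and walking 0.07 m/s faster (roughly 0.02 to 0.12), accounting for about 5% of the remaining variance in each. A single assessment cannot establish causation or predict decline, and the finding applies to independently walking volunteers like these.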